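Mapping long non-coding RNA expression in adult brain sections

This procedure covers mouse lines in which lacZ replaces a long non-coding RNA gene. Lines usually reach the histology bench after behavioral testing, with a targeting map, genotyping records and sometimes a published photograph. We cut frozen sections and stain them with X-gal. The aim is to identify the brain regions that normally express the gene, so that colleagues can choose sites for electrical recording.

1. Map the breakpoints before predicting any pattern. Record whether exon 1 and the first intron survive, because keeping the promoter does not guarantee reporting. At Hotair, a near-complete replacement from exon 1 fails to report, while one from exon 2 is faithful. Both cause the knockout phenotype, so neither abnormal behavior nor correct targeting validates your reporter.

2. Look up the record of that exact allele, since published photographs may show a different one. Expect little or no specific staining from a design matching a failed reporter, and label untested designs as unvalidated. Keep using validated exon 1 reporters. They commonly work, and the direct evidence of failure comes from one locus.

3. Run a pilot before cutting the cohort. Stain about five heterozygous embryos near day 12.5 for up to 24 hours, and include trial adult sections because the gene may be active only later. Use wild-type littermates to reveal background and a proven lacZ line to test the reagents. Allow "no specific staining" as a score so that nobody feels obliged to grade background.

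4. Examine endogenous RNA in wild types of the same age, using the same brain regions. This distinguishes a silent gene from a silent reporter.

5. Read the results together. Matching patterns justify full mapping. If RNA and staining are both absent, try other ages or inducing conditions. If RNA is present and the control stains but heterozygotes are blank, suspect the allele and choose recording sites by in situ hybridization. The deletion remains useful for phenotyping.

6. If a new reporter is needed, replace from exon 2 onward and give lacZ its own start codon and Kozak consensus. This preserves possible regulatory or splicing elements, although their role in failure is untested. Keep the fuller deletion and compare phenotypes, because the retained RNA could still function.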